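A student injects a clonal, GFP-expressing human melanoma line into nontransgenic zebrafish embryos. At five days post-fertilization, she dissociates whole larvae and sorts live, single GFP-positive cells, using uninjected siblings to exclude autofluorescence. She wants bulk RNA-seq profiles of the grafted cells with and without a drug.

**Which detail settles cell identity?** The hosts carry no transgene, so only the injected clone makes GFP.

**When would such gating fall short?** It fails when several cell types express the reporter. Whole mpeg1.1:GFP larvae of this age yield metaphocytes, neutrophils, dendritic-like cells and NK-like cells alongside macrophages. All transcribe *mpeg1.1*, so calling them macrophages requires independent evidence.

**How should she proceed?** She should keep her gates, reanalyze an aliquot for purity, and sequence replicate treated and control pools. A second reporter is unnecessary.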